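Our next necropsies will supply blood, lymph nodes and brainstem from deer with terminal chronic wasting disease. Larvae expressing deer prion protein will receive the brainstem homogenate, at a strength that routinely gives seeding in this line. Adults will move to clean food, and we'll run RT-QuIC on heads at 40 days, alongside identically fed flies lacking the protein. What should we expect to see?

Leftover inoculum is the usual concern, but your flies without the protein will reveal any carryover. The other question is whether the readout suits the material, since success with one tissue doesn't guarantee detection in another. Infected blood makes these flies climb poorly and die sooner without detectable seeding, possibly because its prions are scarce or propagate differently. Blood samples therefore have to be called by phenotype against matched controls.

Your larvae, however, will eat brain, at a dose within the seeding assay's range. This is the material for which fly RT-QuIC works, and it produces both seeding and the phenotype. Expect positive heads from the flies expressing prion protein, and negative heads from those lacking it. Collect at 40 days as planned, run your normal plate controls, and score the samples by your usual seeding threshold.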